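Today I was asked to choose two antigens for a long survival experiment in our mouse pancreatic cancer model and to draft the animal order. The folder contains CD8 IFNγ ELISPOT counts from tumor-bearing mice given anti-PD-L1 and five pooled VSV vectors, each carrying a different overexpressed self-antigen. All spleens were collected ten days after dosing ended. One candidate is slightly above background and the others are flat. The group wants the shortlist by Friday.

A shortlist drawn from these counts could leave out our best antigen and commit months of survival work to the wrong pair. Day 10 catches the antiviral peak, whereas CD8 responses to an encoded self-antigen can build for weeks afterward. Each vector was also given at only a fifth of the dose, which can delay detection further. On Friday I will call the flat candidates unresolved and order mice for the following work.

1. I will make the selection from a harvest about 30 days after the last dose. A day 10 cohort will show the trend but eliminate nothing.
2. I will assign harvest dates beforehand and use our survival curves to start treatment early enough for controls to last. Every death goes in the record, since survivors tend to be stronger responders.
3. Candidates will be compared at equal dose per vector, and pooled negatives will be retested individually at full dose.
4. Both harvests need an irrelevant-antigen vector group matched for total dose and anti-PD-L1, plus an antibody-only group. Blockade can raise antitumor responses unaided, and irrelevant vector can suppress them.
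5. I will test purified CD8 cells against our tumor line, an unrelated line, candidate peptides and a VSV peptide, with unstimulated wells for background. The late plates will keep the early density and add a lower one in case spots crowd.
6. Net spots per million will be (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. A candidate qualifies if it beats same-day vector controls and the response is specific to its antigen. Borderline, rising counts call for a later sample.

There is little evidence on how widely this delay applies or when the response peaks, so my two cohorts will have to show whether it occurs here. The survival experiment then needs its own blockade-only arm, because an immunogenic antigen may add nothing to the antibody's benefit.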